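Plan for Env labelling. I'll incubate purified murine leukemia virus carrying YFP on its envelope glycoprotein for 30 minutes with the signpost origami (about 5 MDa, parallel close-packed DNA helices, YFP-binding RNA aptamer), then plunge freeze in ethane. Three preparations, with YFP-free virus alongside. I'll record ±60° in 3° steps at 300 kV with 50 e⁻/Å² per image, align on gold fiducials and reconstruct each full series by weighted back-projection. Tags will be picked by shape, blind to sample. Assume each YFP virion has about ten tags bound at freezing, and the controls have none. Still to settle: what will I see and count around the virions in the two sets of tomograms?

Picking by shape means I need the DNA bundles to stay intact through the exposures that build the tomogram, so I should add up the dose. Going from −60° to +60° in 3° steps gives 41 images, and at 50 e⁻/Å² each that is 2,050 e⁻/Å². A usual whole series receives roughly 100 to 150.

Could such a large tag survive anyway? Coarse outlines outlast fine detail, but I would spend the normal budget within three images. Over the next several, I would expect hydrogen bubbling and distortion in the dense DNA and virions. Most projections would record wreckage, and back-projection would mix those with the few good views. The gold could remain trackable, so successful alignment wouldn't reassure me.

I therefore expect bubbled, smeared virions and few or no recognisable signposts in either set. The YFP sample would count close to zero despite its ten bound tags, resembling the control and falsely suggesting failed labelling. The earliest images might show tags, but span too few angles for a useful tomogram.

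I would use about 2.5 to 3 e⁻/Å² per image, collected dose-symmetrically. Then I should count somewhat under ten tags per YFP virion, allowing for the missing wedge, and essentially none on controls.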